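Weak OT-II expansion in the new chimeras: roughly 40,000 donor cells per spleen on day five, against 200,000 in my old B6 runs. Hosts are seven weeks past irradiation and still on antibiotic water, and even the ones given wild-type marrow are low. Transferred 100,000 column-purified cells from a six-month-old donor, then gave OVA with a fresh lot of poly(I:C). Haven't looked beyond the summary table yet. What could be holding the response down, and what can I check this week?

I'd suspect the donor cells first, then the poly(I:C), then the hosts. Low numbers in the wild-type marrow group point to something shared. Older OT-II mice can have fewer naive, correctly paired transgenic cells, and a CD4 column doesn't select for those, so you may have transferred far fewer than 100,000 useful cells.

Open the raw files today. Check the congenic gate and count calculation, since residual host or marrow-derived cells can share your transfer marker. If you used a division dye, a few extensively divided cells suggest poor input or survival, while many undivided, CD44-low cells suggest poor antigen presentation. With a typical 10% take, 40,000 is about fourfold expansion.

Stain leftover donor cells or a littermate for CD4, Vα2, Vβ5, CD44 and CD62L. Next time, use a six- to ten-week-old donor and dose by live, naive transgenic cells. Check the records too, because male cells can be rejected by female hosts, and the transgene is Y-linked in some OT-II colonies.

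Poly(I:C) varies in length and potency between lots. Confirm that you have the same molecular weight grade and followed any heating and annealing instructions. Give B6 mice 50 µg of the old or new lot and compare dendritic cell CD86 the next morning with an untreated control.

Seven weeks is also slightly early for chimeras, and antibiotics can dampen innate responses. Bleed them for reconstitution, and check splenic cDC2 numbers in a spare mouse. I'd wait until ten to twelve weeks, with at least two weeks off antibiotics.

The most useful experiment this week is to put one dye-labelled preparation from a young donor into three groups of three: B6 with old poly(I:C), B6 with new, and wild-type chimeras with new. On day five, recovery everywhere implicates the previous donor, two low new-lot groups implicate the adjuvant, and low chimeras alone implicate the hosts. If rested chimeras stay low but consistent, use the wild-type chimeras as your baseline.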